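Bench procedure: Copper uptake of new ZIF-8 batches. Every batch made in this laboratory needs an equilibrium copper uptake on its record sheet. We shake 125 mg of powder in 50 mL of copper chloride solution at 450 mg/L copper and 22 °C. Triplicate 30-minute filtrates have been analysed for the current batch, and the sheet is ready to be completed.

1. Record that result as 30-minute uptake only. ZIF-8 can transform and shed captured copper, even in excess, so well-replicated uptake may later fall by a fifth to a quarter.
2. Run additional tubes, filtering at closely spaced times from 5 to 120 minutes and at 6 and 24 hours. Results elsewhere are inconsistent, so check whether dissolved copper climbs again.
3. Enter (starting concentration − plateau concentration) × volume/initial mass, using several successive late readings that agree within error. Note any peak separately, because it does not last.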